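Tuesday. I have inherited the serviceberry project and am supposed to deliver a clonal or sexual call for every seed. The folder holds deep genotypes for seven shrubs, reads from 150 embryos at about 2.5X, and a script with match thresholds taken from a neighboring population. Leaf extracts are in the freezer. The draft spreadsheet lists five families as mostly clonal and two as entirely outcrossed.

What would a true clone of those two shrubs score? Nothing in this folder tells me. Background mismatch can be high enough in particular genotypes to pass for outcrossing, and matching the neighbors' ploidy, depth and kit would not protect me. I will thaw the extracts, make two libraries per shrub, sequence at 2.5X, and plot each shrub's match to herself. Any that run low get separate cutoffs from their own replicates. Thinning the deep reads would be quicker but would skip library variation. Until the run returns, both families stay uncalled.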